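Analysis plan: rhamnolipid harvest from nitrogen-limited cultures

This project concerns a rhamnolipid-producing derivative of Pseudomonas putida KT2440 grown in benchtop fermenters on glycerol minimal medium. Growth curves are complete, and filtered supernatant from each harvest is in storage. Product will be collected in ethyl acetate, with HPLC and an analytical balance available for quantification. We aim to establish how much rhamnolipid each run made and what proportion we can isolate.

The primary extraction outcome will be organic recovery, O/S. Here S, A and O denote rhamnolipid masses in the initial supernatant, final water and solvent, each calculated from HPLC concentration and measured volume. Production will be reported from S. Removal, (S − A)/S, will be secondary, because it can be almost total while much product apparently sits in an interphase between the liquids. Removal minus recovery will estimate that loss indirectly.

Extraction pH is the critical setting, since errors in either direction can enlarge the interphase. Our provisional target is 3.0. As its evidence base is narrow, we will screen pH 2, 3, 4 and 5 in triplicate and fix the value combining the highest recovery with the least interphase.

Samples will be adjusted with HCl, back-titrated with NaOH if needed, and shaken with 0.2 volumes of ethyl acetate for 30 minutes at room temperature and approximately 250 rpm. After centrifugation, we will grade the boundary, record both volumes, collect the clear solvent and store any interphase. Dry weights from tubes with substantial interphases will be flagged as probable underestimates.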